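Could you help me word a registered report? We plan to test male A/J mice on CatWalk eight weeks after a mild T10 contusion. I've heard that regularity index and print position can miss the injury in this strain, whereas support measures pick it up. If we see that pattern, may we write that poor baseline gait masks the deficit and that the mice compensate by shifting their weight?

That wording is firmer than the evidence. I would write: "Poor sham performance probably masks the injury's effect on print position and may also mask its effect on regularity. Altered support could reflect weight redistribution or slower walking."

Plan to show the A/J sham baseline first. Then compare injured mice with those shams on girdle support (forepaws alone or hindpaws alone) and four-paw support, with and without speed adjustment. Put Basso scores alongside. If support differs and Basso scores stay low, state plainly that a deficit persists and that the standard measures missed it.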